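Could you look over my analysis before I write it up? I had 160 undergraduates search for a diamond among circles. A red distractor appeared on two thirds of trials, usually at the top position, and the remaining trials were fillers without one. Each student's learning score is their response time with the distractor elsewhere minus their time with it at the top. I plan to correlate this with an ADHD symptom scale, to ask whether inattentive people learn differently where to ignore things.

Your fillers measure capture, and strongly captured students have more to suppress, so distractibility could masquerade as learning. Calculate capture, C, as rare-location minus filler response time, using different rare-location trials from those in your learning score, S. With symptoms as Y, report the raw correlation alongside (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)].

A few extreme students can also make S look reliable. Plot odd-trial against even-trial scores, flag bivariate outliers by robust distance, and recompute reliability and both correlations without them. Claim a link with learning only if it survives adjustment and exclusion.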